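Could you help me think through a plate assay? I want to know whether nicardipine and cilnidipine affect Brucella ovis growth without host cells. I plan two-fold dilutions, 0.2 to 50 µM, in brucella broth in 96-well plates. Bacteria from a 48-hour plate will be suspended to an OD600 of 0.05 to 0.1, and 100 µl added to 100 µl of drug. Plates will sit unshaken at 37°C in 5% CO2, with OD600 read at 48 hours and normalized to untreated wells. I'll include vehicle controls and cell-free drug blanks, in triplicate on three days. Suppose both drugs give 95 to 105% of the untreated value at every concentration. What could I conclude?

Let's follow the drug first. Adding bacteria halves its concentration, so your top dose is 25 µM unless the series describes final values. Both compounds are lipophilic and light-sensitive, and some may precipitate, stick to plastic or bind broth components. Cilnidipine is especially likely to exceed its solubility at the top doses. Your blanks correct for turbidity but cannot show how much stays dissolved. These losses are unlikely to remove all exposure, but they make the concentrations nominal.

Next, the cells turn nutrients into biomass, which becomes your OD reading. They start at 0.025 to 0.05, and an unshaken well might level off at roughly 0.5 to 1, only four or five doublings later. At a rough doubling time of four to six hours, controls could approach that ceiling in 16 to 30 hours. From then on, nutrients or oxygen limit the reading, and information about growth rate is lost.

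That leaves considerable room for catching up. A culture needing four doublings at five hours each finishes in 20 hours. If a drug halved its growth rate, it would finish in 40 hours and still read about 100%. B. ovis may grow more slowly in your wells, narrowing this window, but the endpoint alone cannot tell you that. Vehicle controls would reach the same ceiling.

You could conclude that neither drug changes 48-hour density at the nominal concentrations tested, which argues against complete, sustained inhibition. You could not conclude that growth is unaffected, or that any effect in infected cells must act through the host. Read the plates every few hours, or at least several times while controls are still rising, and compare lag and growth rate. Protect them from light and check the top wells for precipitate. Overlapping curves would support no direct growth effect in this broth.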